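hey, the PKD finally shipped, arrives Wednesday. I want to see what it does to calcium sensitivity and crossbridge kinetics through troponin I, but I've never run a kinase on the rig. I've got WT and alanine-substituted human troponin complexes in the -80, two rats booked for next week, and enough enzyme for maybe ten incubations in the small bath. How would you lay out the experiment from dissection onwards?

I'd measure each trabecula before and after PKD, comparing WT with alanine exchange, assuming yours is Ser23/24Ala. Budget four incubations per group and two for piloting. On Wednesday, test a little enzyme on both complexes by Phos-tag to choose dose and time.

Dissect thin right ventricular trabeculae in cold buffer with BDM, skin in 1% Triton, and exchange overnight at 4 °C in roughly 1 to 2 mg/ml troponin. Split each heart between both complexes, then wash well.

Order lambda phosphatase now, because retained kinases can probably phosphorylate incoming TnI overnight, masking PKD's effect. Mount, wash three times in rigor buffer, then three times in EGTA-free rigor with 1 mM MnCl2, and add 3,000 units/ml for an hour at room temperature. Treat both groups just before measuring, and check spares by Phos-tag, aiming below 0.1 mol Pi/mol.

After three ten-minute washes in relaxing solution, set sarcomere length to 2.2 µm and record force-pCa and ktr at 15 °C, including submaximal activations. Incubate with PKD in relaxing solution containing fresh MgATP, DTT and calyculin A, starting with 60 minutes at room temperature. Cover the bath against evaporation. Recheck sarcomere length and repeat, rejecting preparations that lose over 20% of maximal force. Run time controls with enzyme storage buffer, which cost no kinase.

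Expect lower calcium sensitivity in WT, and compare ktr at matched force. Keep every trabecula for blots of exchange and phosphorylation, since a shift in the alanine group could reflect residual native TnI or myosin binding protein C. If enzyme runs short, treat several unmounted trabeculae together and compare with ones given phosphatase alone. Two hearts make this a pilot.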